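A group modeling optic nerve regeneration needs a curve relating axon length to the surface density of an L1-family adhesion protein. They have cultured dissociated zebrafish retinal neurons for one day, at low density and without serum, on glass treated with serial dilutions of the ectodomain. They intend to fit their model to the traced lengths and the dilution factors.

Write length as L = f(ρ, B), where ρ is ligand density and B is background support, apparently from shed proteins. If B alone sustains growth, changing ρ may barely move L. We therefore need B near zero, which polyethylene glycol (PEG) passivation provides.

We also need known ρ. Tethering one ectodomain by its membrane-proximal end to each gold dot in a hexagonal array, d nanometers apart, gives ρ = 1.155 × 10⁶/d² per µm². Varying d then traces the curve.

Evidence for B is mixed across labs, so measure it on bare glass and verify that PEG alone remains empty.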